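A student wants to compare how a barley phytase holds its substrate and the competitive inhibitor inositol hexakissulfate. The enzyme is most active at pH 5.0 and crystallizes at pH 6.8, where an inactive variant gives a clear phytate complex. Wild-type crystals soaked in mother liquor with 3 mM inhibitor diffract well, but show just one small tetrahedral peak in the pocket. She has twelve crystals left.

Question 1. Does the phytate complex mean that the inhibitor should have bound?

No. Sulfate esters remain charged where phosphates can pick up protons, which may make their binding depend on protonated protein carboxylates. Potency can change roughly a hundredfold across 2.5 pH units. Her lone peak is probably free phosphate or sulfate.

Question 2. What should she measure before spending another crystal?

She needs IC50 values from pH 6.8 down to about 3, at one substrate concentration, because the activity optimum need not be the binding optimum. With Km at each pH, she can calculate Ki = IC50/(1 + [S]/Km). There is little evidence on how widely the effect applies, so these assays also test the explanation.

Question 3. How should she treat the remaining crystals?

She should transfer them to the pH with the lowest Ki that preserves diffraction, initially for 10–25 minutes. The fresh solution needs nearly saturating inhibitor to fill the site and concentrated buffer to hold the pH. Buffer, pH and inhibitor concentration must all stay unchanged through cryoprotection.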